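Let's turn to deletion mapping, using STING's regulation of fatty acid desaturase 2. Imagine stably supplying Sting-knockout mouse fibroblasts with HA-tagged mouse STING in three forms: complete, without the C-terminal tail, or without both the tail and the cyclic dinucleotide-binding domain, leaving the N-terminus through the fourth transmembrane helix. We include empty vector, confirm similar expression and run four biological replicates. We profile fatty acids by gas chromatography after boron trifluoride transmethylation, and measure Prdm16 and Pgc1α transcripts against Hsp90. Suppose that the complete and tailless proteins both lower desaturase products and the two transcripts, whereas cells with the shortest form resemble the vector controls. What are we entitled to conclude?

If this mapping turned out to be wrong, the likeliest culprit would be the shortest construct, because similar expression tells you that a protein is present without telling you where it is. Could it simply have failed to reach the endoplasmic reticulum, where the desaturase sits? STING is inserted and anchored there by its transmembrane region, and you have kept all four helices. To look like empty vector through misplacement alone, most of the fragment would have to be elsewhere or aggregated while still accumulating to normal levels. That is possible but not the likeliest reading, and HA staining against an ER marker such as calnexin is an easy check.

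The other way to go wrong is to treat a required region as a binding site. The nucleotide-binding domain contributes to STING's dimer structure and conformation, so removing it could disable a contact made by the membrane helices, or lose an intermediary partner. Your measurements can't separate those possibilities from direct binding. They change how the domain acts, though, and leave the requirement for it intact. The tailless result is firmer still, since retained activity in both readouts is hard to explain by a damaged protein.

You can conclude that, in these cells, the C-terminal tail is dispensable for lowering desaturase products and Prdm16 and Pgc1α transcripts, so the effect doesn't need canonical tail-dependent TBK1 and IRF3 signalling. The N-terminal membrane region is insufficient alone, and comparing it with the tailless protein indicates that the region containing the cyclic dinucleotide-binding domain is required. You haven't shown that this domain is sufficient, that it must bind a dinucleotide, or that the transcript changes are caused by the desaturase. To go further, I'd compare desaturase co-immunoprecipitation across the constructs, add a ligand-binding point mutant, and test whether Fads2 depletion removes the transcript differences.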